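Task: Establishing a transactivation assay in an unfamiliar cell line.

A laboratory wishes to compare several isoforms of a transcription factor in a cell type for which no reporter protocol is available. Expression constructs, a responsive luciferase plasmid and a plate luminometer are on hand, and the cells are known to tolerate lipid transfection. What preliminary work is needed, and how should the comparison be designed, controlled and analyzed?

First establish efficient transfection and an unsaturated response, then compare the isoforms across several doses. A control reporter, such as TK-Renilla, and dual-luciferase reagents will also be needed.

1. Optimize delivery with GFP. Start in 24-well plates at 70 to 80% confluence with 500 ng DNA and 1 to 2 µl lipid, scoring efficiency and viability.
2. Check endogenous expression of the factor and any required partner or ligand. High background may call for knockdown.
3. Titrate one active isoform from 1 to 200 ng with 200 ng reporter and 10 ng Renilla, balancing with empty vector. Read at about 9, 24 and 48 hours, since the useful window depends on the cell line. The response can saturate by 24 hours, letting weaker isoforms catch up. Confirm luminometer linearity with diluted lysate.
4. Choose a time when the signal is clearly above empty vector and still rising. Compare all isoforms in the same backbone at three or four doses below the plateau, using triplicate wells on at least three separate days.
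5. Include untransfected cells, empty vector, a known activator and a reporter with mutated binding sites.
6. Measure protein at the same time and doses by western blot against a shared epitope or tag, since abundance can masquerade as activity.

Subtract background, divide firefly by Renilla and express results relative to empty vector. Analyze log values by ANOVA with isoform and dose as factors and day as a block, counting experiments as replicates and reporting ratios with confidence intervals. Inspect raw Renilla too: if an isoform consistently shifts it, change the control promoter or normalize to total protein.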